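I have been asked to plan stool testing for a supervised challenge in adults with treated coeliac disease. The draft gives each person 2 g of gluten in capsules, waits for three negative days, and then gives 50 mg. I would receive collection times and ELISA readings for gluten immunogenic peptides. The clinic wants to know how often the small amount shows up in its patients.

Those three negative days cannot do the job assigned to them. In healthy adults, excretion after 2 g is often intermittent, and a minority are positive at about a week, occasionally following several blank days. The late readings can match those from a new 50 mg dose, so I couldn't sort them by size. Timing may differ in coeliac disease, but I'll plan for the same behaviour, since the draft could flatter the small dose.

My biggest change is to put 50 mg first. I'll also supply gluten-free meals, have every stool homogenised and tested in at least two aliquots, and collect urine alongside to help flag lapses. I still expect gaps between positives.

For the analysis, I'll calculate each positive's delay from every dose already taken. My working windows, borrowed from healthy adults, are half a day to three days for 50 mg and half a day to eight days for 2 g. When all of a dose's positives also lie in an earlier dose's window, I'll enter "indeterminate, possible carryover", however many negatives came between. Under the draft, a small dose on day six followed by a lone positive on day seven would get that entry. A dose followed by no positives stays "not detected", because carryover only adds them.

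I'll report two rates: detected plus indeterminate over everyone dosed, then detected alone over everyone dosed.

Nobody has established a sufficient gap, so the schedule needs its own check in these patients. Some will skip the second dose and keep submitting every stool through the days it would have covered, with any positive confirmed on a fresh aliquot. If they stay negative, I'll keep the schedule along with my scoring rule, as a small group can miss a rare rebound. If they turn positive, I'll review their diet and try a longer gap, starting at two weeks wherever a gram dose comes before another.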